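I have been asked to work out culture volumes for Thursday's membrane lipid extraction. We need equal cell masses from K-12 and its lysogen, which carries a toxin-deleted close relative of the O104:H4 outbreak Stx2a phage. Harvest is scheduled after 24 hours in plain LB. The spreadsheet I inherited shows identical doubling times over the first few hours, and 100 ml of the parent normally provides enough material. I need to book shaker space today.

I can't assume equal yields. Lysogens of this phage group can grow normally, then crash early in stationary phase to roughly 10-30% of parental final OD, apparently through spontaneous induction. Scaling up could just collect more debris. Toxin-deleted versions are untested, and Stx2a phages differ, with uninduced 933W sometimes releasing nothing detectable.

I'll first run a full 24-hour curve and qPCR the starter and final whole culture in each candidate medium. With ΔCt = Ct(phage) − Ct(chromosome), the copy increase is 2^(ΔCt starter − ΔCt final). If copies soar while OD falls, I'll suspect lysis and propose harvesting both strains before the peak.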